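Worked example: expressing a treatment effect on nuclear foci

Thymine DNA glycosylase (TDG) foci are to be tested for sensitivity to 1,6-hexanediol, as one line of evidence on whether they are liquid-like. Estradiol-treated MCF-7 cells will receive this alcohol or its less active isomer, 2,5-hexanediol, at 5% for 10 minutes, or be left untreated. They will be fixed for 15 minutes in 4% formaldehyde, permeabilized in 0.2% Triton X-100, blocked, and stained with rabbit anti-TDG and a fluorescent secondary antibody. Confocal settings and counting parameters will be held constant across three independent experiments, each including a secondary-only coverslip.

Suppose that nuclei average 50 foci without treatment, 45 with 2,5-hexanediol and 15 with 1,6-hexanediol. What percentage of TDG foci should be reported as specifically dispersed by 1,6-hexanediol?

Report about 67%, relative to the isomer control: (45 − 15)/45 × 100.

The 2,5-hexanediol sample is the appropriate baseline because it accounts for general effects of adding 5% of a similar alcohol. Comparison with untreated cells gives 70%, but includes the 10% reduction that the isomer also causes.

Could the foci have vanished because the cells contain less TDG? That would require a large, isomer-specific loss of protein within ten minutes, whereas TDG turnover normally takes hours, so depletion is an unlikely explanation. Calculate the percentage within each experiment and give the mean and spread. Dispersal of two-thirds of the foci is one line of evidence consistent with liquid-like behaviour.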